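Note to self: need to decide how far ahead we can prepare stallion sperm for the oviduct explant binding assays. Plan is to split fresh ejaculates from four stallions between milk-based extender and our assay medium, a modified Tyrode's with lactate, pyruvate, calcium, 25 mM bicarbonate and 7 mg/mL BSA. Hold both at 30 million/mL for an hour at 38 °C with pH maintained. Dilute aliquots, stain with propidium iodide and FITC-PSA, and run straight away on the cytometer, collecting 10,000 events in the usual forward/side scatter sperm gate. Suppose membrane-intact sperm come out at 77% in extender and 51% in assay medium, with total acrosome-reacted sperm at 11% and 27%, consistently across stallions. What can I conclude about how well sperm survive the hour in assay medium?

Both tubes start with the same ejaculate at the same concentration and temperature, and pH is held, so neither stallion differences nor alkaline drift explains the gap. Bicarbonate, calcium and albumin promote capacitation, which could bring some real acrosome loss and death.

During that hour, though, sperm can also stick to things. Albumin should limit losses to the tube wall, but this sort of medium encourages head-to-head agglutination, mainly among live, acrosome-intact cells, whereas milk extender tends to keep them apart. Dilution won't reliably separate them. At the cytometer, a clump settles, falls outside the sperm gate or counts as one event, while dead sperm mostly remain single and get counted. Collecting a fixed 10,000 events hides the loss.

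Could that be enough? Start with 100 sperm, 77 intact and 23 damaged. If 53 intact cells disappear into clumps, the remaining 47 read as 51% intact without any extra deaths. The original 11 reacted cells, if they stay single, now make up 23%, close to your 27%. That takes heavy agglutination, but it would account for most of both shifts, and it could repeat in every stallion.

Staining worries me less. Running immediately leaves little time for further damage, and although unstained milk particles could pass as intact sperm, dilution and scatter gating should limit their contribution.

So you can conclude that 51% of the gated events are membrane-intact, but not that only half the sperm survive. I'm confident of that limit, while clumping as the main cause remains my expectation. Before setting a preparation time, repeat the hold and sample both tubes at zero and sixty minutes with two checks. Add counting beads, since death should raise the absolute number of damaged sperm, whereas clumping should remove intact ones without a matching rise. Also examine a gently mixed, stained drop under the microscope to see whether there are clumps and whether their cells exclude propidium iodide.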